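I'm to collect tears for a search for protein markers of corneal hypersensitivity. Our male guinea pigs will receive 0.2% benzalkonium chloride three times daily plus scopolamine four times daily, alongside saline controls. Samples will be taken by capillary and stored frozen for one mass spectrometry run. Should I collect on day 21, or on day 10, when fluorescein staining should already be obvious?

The earlier date uses visible damage as a stand-in for a sensory state. Those two can part company as an injury evolves, since the worst-looking tissue may be the least responsive.

Here, day 10 corneas stain but hardly react to touch, probably because they're acutely injured. I'd be cataloguing proteins from numb, possibly ulcerated eyes and calling them hypersensitivity markers.

I'll take day 21, by which time the same continued dosing produces hypersensitivity. Our vet will monitor the ulcer period against agreed endpoints. Before accepting samples, I'll confirm that edema and ulcers have mostly gone, dry eye persists, and animals blink at longer filaments than controls, roughly 50 mm versus 25–30 mm. Both agents will continue through the last collection.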